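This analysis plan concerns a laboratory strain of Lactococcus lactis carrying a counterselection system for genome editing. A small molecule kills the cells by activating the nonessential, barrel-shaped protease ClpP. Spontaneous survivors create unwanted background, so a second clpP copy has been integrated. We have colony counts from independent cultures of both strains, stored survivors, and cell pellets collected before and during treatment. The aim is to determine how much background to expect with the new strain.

The conventional estimate squares the single-copy escape frequency, which overlooks that one missense allele can suffice when its assembly-defective subunits trap normal ones in inactive complexes. Our baseline will therefore be cells plated times the single-copy frequency, lowered only if the counts justify it. We will estimate each locus's contribution by comparing ClpP in the two strains' treated pellets, since native induction could swamp the added copy. Highly resistant survivors will be provisionally assigned to the stronger locus and moderately resistant ones to the weaker. Because this behavior is unconfirmed in Lactococcus, we will sequence both loci separately.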